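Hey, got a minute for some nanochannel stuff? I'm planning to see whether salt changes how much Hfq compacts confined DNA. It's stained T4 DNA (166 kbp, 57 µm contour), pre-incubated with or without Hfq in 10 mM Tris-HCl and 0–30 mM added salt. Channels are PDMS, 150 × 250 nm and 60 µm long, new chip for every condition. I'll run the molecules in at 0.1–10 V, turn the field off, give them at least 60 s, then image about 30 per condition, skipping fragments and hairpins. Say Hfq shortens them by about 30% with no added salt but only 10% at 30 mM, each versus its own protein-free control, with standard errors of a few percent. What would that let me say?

The comparison rests on extension with Hfq divided by extension without it, which is about 0.70 with no added salt and 0.90 at 30 mM. Salt itself shortens confined DNA by reducing its stiffness and effective width, and can alter dye binding, but the matched controls account for those effects on bare DNA. With errors of roughly 3% on each mean, the 0.20 gap has an uncertainty of about 0.05, so it is well resolved.

One possible concern is that electrical loading leaves molecules stretched or compressed. For T4 DNA in channels of this size, extension relaxes on a timescale of roughly seconds, up to around ten. A 60 s wait therefore allows many relaxation times, leaving well under 1% of the initial deformation. To produce the observed gap, Hfq would need to slow relaxation to about a minute or longer and preserve a large distortion. That is unlikely for moderately shortened, still extended molecules, particularly as hairpins, the longest-lived loading defects, are excluded.

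A second concern is that the shorter control at 30 mM might leave little room for further compaction. However, bare DNA should still extend roughly ten micrometres or more, far above the size of a condensed molecule, so no physical floor limits the shortening to 10%.

The result would support saying that Hfq compacts confined DNA and that adding 30 mM salt weakens this compaction, from about 30% to about 10%, at the Hfq concentration and channel size tested. This is consistent with screening of electrostatic interactions that contribute to Hfq binding or bridging. Extension alone cannot distinguish less bound protein from less compaction per bound protein, so that further claim would need a binding measurement at both salt levels. The plan is sound as it stands for establishing the salt dependence.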